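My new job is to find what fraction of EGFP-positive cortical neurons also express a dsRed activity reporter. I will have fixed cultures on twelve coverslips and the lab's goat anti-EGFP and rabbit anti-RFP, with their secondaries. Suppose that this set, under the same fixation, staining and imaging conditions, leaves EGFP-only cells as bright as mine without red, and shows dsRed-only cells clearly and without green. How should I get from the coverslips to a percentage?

A hasty percentage would overstate co-expression if the stain itself put red into green cells. That does happen with one combination of goat anti-EGFP and rabbit anti-RFP in cortical cultures: cells with only EGFP look double-positive, probably through binding of the anti-RFP to EGFP. The dsRed cells stay red-only, so they give no warning. If all I had were clean red cells, I would need to stain an EGFP-only sample, and change the antibody combination if it came up red.

But I already have the fact that settles this. Our complete set leaves EGFP-only cells free of red. Those cells are as bright as mine and are handled under the same conditions, so they are a fair comparison. The dsRed-only cells are also detected cleanly. Sharing host species with a troublesome combination is no reason to reject antibodies that separate the reporters.

The work is therefore the ordinary count.

1. I will stain all twelve coverslips with the same primaries and secondaries, keeping the established dilutions and incubation times.

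2. I will image them at the established settings, choosing fields without looking at the red channel.

3. I will set the green and red thresholds from the background in the single-reporter samples and hold them fixed throughout.

4. I will outline each green cell body and score whether red signal above threshold lies within that same cell, checking the focal plane wherever cells overlap.

5. For each coverslip, I will calculate 100 × double-positive cells ÷ all green cells. I will then summarize by independent culture preparation.

Even a very high percentage would be interpretable with this stain, since EGFP alone does not produce red under these conditions. I will keep the lab's antibodies and report the overlap as co-expression.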